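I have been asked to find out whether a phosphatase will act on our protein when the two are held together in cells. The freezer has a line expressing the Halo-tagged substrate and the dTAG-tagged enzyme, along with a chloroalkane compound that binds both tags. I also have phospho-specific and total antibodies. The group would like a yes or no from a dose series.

Most people would watch for the phospho band to weaken. However, these compounds can deplete a Halo fusion without dephosphorylating it, giving a false yes. I will score total substrate over loading control and phospho-signal over total substrate, with active enzyme, inactive enzyme and dTAG alone. A yes requires the second ratio to fall only with compound and active enzyme. Mere fading would not justify a no, either. In that case I will keep the enzyme, swap Halo for bromoTAG, and retest with non-covalent BDPIC at 100 nM for two hours.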